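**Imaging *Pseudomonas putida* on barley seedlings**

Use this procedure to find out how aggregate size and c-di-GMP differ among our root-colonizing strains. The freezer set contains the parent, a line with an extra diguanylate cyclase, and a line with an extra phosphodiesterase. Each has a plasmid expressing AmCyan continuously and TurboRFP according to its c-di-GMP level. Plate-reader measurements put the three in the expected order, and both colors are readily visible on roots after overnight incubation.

1. **Make a second set labeled only with constitutive GFP.** Reading everything from the existing plasmid is risky because the cyclase line expresses it most. A sensor that works in wells can break up such a strain's aggregates on a host, and no threshold adjustment undoes that.
2. **Give each version its own seedlings.** Match inoculum and incubation time so that only the label differs.
3. **Score size and number from GFP roots alone.** Count empty roots too, and put most seedlings in these groups, as real differences may be subtle.
4. **Compare each pair for area, number and compactness.** Begin with the cyclase line, because it can fail while the parent passes.
5. **Settle disagreements with constitutive mCherry.** A third label shows which construct is responsible.
6. **Read the sensor only in lines that pass.** Outline in AmCyan and compute (TurboRFP − background)/(AmCyan − background). Otherwise, record that the level on roots was not reliably measurable, and offer culture readings as indirect evidence.
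7. **Return to one construct only if every line passes on roots.** Ours may be harmless, since the concern rests on qualitative evidence from one strain of another species.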